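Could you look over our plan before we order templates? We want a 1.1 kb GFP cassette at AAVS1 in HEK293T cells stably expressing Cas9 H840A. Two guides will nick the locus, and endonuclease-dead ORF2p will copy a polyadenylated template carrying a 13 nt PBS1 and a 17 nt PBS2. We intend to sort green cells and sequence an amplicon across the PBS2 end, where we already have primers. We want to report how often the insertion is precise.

Change the primer binding sites, and sequence both ends. With your design, expect indels in about half of the reads at PBS1, where first-strand synthesis starts, even among green cells. The PBS2 junction is nearly clean, so your planned amplicon would greatly overstate precision.

1. Order the template with both sites at 30 nt. Expect about four clean PBS1 reads in five, with insertion still of the order of 1% of cells. Avoid 50 nt, which lowers that rate. Lengthen both, because it is not established that extending PBS1 alone is enough.

2. Edit several pools independently. Record the insertion rate in each, and then sort.

3. Add primers for the PBS1 end and sequence the two junctions separately. Cut gels generously and use wide analysis windows, or you will discard the longer and shorter alleles you need to count.

4. For each junction in each pool, divide indel-free reads by all reads from that junction. Count insertions and deletions separately.

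5. Compare the commonest faulty alleles with the whole RNA template. They often carry the segment between PBS1 and the poly(A) tail, with extra As or a duplicated PBS1. ORF2p may sometimes start copying on the tail, but that is only a possible explanation. Deletions of 40–80 bp also occur, for unknown reasons.

6. Inspect the payload beside PBS2. There is slight evidence of deletions there with 30 nt sites, and your reads will show whether you have them.

7. Obtain long reads spanning the insertion, since clean ends do not prove an intact interior.

If too many errors remain, try different guides first, although they are not a proven fix. Repeat both junction assays after any redesign or at any new locus, since accuracy varies between targets. Report the two clean fractions separately, and keep the design if both meet your needs at an adequate insertion rate.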